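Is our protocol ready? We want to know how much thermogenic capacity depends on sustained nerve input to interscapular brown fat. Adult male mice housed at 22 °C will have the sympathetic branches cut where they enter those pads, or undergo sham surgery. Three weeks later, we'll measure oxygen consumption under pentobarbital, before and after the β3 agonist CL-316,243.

One might fear that denervated fat cannot be stimulated, but your agonist acts directly on its cells.

A subtler question is whether removing one function removes another that the readout needs, inflating the first one's importance. Shortening a protein's binding motif, for instance, can also impair the phosphorylation that binding depends on, exaggerating the apparent loss of affinity. Mice lacking sympathetic nerves everywhere can likewise look deficient under pentobarbital despite normal fat, probably because their hearts and lungs cannot compensate for the anesthetic.

That requires the lesion to reach those organs. Yours stops at the fat pads, so both groups retain their cardiopulmonary control. Go ahead under pentobarbital, and compare the rise above baseline between denervated and sham animals.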